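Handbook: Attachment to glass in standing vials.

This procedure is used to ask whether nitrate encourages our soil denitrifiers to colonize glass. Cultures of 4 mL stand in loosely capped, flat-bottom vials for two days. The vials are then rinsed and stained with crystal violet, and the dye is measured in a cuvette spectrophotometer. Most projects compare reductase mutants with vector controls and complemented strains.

1. Include parent and mutant lacking plasmids, and grow every strain with and without nitrate. Even an empty vector may thicken the collar of cells at the meniscus, and this must be checked strain by strain.
2. Photograph and grade collar and floor before dissolving anything. This is the essential step. Nitrate-driven attachment may be concentrated on the oxygen-depleted floor, and a thick collar can make a twofold response nearly vanish from a whole-vial extract.
3. Where collars are strong or variable, cover just the floor with 1 mL of 30% acetic acid. Cap, wait 15 minutes and collect it. Avoid swirling, which could release collar dye.
4. Submerge the collar in 5 mL for another 15 minutes to recover the remainder.
5. Multiply each blank-subtracted A590 by its dilution and extraction volume, since the volumes differ. Report nitrate responses for floor, collar and total.
6. On first use, confirm that step 3 strips only the floor and that both portions add up to a duplicate vial extracted whole. Steps 3–5 are provisional, so fall back on floor imaging if either check fails.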